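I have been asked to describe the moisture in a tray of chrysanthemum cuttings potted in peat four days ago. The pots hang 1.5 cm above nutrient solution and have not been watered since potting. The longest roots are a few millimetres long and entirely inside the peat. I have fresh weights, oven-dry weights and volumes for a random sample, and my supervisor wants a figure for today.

I will calculate each pot's percent water as 100 × grams lost on drying / volume in cubic centimetres, then report the mean and spread. That mean could mislead if roots had reached the solution. As few as three clinging together across a 1–2 cm gap can wick enough to hold peat above 70% water by volume while unconnected pots dry. But these roots are all still inside the peat, so nothing bridges the gap. I can treat the pots as one group, and the ordinary average will do for today.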